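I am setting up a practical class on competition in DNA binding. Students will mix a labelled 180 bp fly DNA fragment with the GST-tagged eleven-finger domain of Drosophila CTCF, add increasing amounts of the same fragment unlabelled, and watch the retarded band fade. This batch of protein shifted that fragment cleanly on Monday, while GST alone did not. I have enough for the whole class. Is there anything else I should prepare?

Using the fingers alone is the usual convenience, and its weakness appears when screening untested sites: the fragment can miss DNA that full-length fly CTCF binds, so an absent shift settles nothing. Your protein has already shifted this very fragment, however, and the competitor is the same DNA. Nobody will be judging an unknown site, so go ahead with the batch you have. There is no need to make full-length protein.

Choose a protein amount that shifts about half the probe, because a large excess would mask competition. Have each group run free probe, GST with probe, and the finger fusion with probe, followed by reactions containing roughly 10-, 50- and 200-fold molar excesses of unlabelled fragment. Add one reaction with unrelated DNA of similar length at the highest excess. Mix labelled and unlabelled DNA before adding protein, incubate for 15 minutes at room temperature, and run the gel as you did on Monday. The band should fade with the matching competitor and largely persist with the unrelated one.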